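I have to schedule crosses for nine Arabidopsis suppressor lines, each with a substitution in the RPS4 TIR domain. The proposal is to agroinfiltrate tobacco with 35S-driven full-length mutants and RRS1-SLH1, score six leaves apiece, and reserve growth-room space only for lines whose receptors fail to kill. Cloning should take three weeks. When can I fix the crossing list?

That list would rest entirely on how variants behave when made in bulk. Flooding cells with a component tends to make mutants resemble wild type, plausibly by overriding normal controls. I remember that hepatitis B core mutants lose some of their distinctive nuclear location when extra polymerase is supplied, possibly through recruitment into cytoplasmic complexes.

For me, the misleadingly normal result would be a dead patch, and a true suppressor would lose its shelf space. Full-length RPS4 does conceal some TIR defects, though nobody knows whether excess protein or the intact complex explains it.

I'll fix the list only after testing the autoactive TIR fragment alone as well. Cloning all nine changes into residues 1–250 can share those three weeks. Then I'll infiltrate beside wild-type fragment and GFP, sample both formats for immunoblots before collapse, and score around day three. Reproducible loss of death in either, with normal accumulation, counts as impairment. Fragment-only failures and apparent passengers both need space, because crosses must settle whether they cause suppression.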